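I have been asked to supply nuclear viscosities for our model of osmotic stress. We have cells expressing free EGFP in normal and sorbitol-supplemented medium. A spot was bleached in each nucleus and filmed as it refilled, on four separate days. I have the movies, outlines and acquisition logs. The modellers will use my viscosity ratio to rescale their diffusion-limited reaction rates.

The obvious move is to fit one diffusion coefficient, D, per condition and invert the ratio. But slow molecules linger in the beam and bleach deeply, so a few percent of them can lower that D with the fast D unchanged. I would then rescale every rate wrongly. Ignoring diffusion during the bleach also lowers D.

Labs disagree on whether free EGFP has a slow pool, so I must check ours. I will simulate ∂c/∂t = D∇²c − k(x,t)c inside each outline with no-flux boundaries, using the logged bleach duration and imaging delay. I will tune the bleaching rate k to the first post-bleach profile and normalise like the data.

One component comes first in each medium. If the averaged residuals show a reproducible mismatch, especially early, I will try two initially uniform pools, starting near 50 and 1 µm²/s with 5% slow. The second stays only if it removes that mismatch.

The modellers will get an apparent viscosity ratio from the fast D, with slow fractions listed separately and confidence intervals from resampling days.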